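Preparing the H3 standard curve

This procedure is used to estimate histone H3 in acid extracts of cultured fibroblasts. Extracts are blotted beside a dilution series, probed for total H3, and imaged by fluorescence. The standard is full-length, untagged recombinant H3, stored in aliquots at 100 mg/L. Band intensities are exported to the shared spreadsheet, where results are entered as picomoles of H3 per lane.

1. Treat this standard's protein mass as H3, because it is recombinant. Composition checks are needed for arginine-rich thymus histone (type VIII-S), which can be mostly H4 and H2 variants, but that concern does not apply here.
2. Divide 100 mg/L by 15.3 kDa to obtain 6.54 µM, or 6.54 pmol/µL. A single histone needs no mixture correction.
3. Load dilutions that bracket the extracts, because signal is linear over a limited range.
4. Read the extracts from that curve and report H3 directly, since the standard matches the target.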